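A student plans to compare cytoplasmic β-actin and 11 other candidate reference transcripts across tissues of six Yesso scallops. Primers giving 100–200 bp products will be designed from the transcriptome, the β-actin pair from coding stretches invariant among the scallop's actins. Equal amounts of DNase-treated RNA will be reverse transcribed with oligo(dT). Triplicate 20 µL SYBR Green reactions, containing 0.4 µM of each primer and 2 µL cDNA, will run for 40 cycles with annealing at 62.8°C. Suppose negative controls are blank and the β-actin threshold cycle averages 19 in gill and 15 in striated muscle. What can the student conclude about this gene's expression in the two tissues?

The primers match sequences shared by the scallop's actins, so they will amplify muscle actin as well as cytoplasmic β-actin. This matters greatly in striated muscle, where muscle actin transcripts are abundant and could explain the entire difference. Blank controls cannot exclude this, and similar products may share one melting peak.

Assuming near-perfect efficiency, four cycles indicate roughly 16 times more combined actin transcript per unit of RNA in muscle than in gill. Cytoplasmic β-actin itself could be higher, unchanged or lower, so its stability remains unknown. The student should design gene-specific primers, preferably in the 3′ untranslated region, confirm the product by sequencing, and repeat the comparison.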